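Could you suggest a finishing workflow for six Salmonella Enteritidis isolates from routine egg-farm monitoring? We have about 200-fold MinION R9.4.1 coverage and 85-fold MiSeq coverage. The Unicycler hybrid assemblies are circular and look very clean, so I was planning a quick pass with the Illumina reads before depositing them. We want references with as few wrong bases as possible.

Add a long-read pass before the Illumina one. Even clean hybrid assemblies tend to retain several dozen errors after short-read polishing, probably because many lie in repeats where short reads map ambiguously.

1. Polish each assembly once with medaka, choosing the model that matches your basecaller.
2. Give that output to NextPolish with the MiSeq reads. One round is often enough, but use four for reference quality.
3. Assess accuracy only after the last round.

Expect the intermediate sequence to look much worse, with errors rising from tens to thousands. Most of the new ones are homopolymer indels, which short reads correct easily, while the repairs at difficult sites persist. You should finish with roughly half a dozen errors per genome.

This depends on a thorough cleanup. Confirm that your MiSeq coverage is even, since medaka's mistakes can survive in gaps, and do not substitute Pilon or ntEdit for NextPolish. Polisher rankings vary between datasets, so also run your original plan on one isolate and examine both read sets wherever the two final sequences differ.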